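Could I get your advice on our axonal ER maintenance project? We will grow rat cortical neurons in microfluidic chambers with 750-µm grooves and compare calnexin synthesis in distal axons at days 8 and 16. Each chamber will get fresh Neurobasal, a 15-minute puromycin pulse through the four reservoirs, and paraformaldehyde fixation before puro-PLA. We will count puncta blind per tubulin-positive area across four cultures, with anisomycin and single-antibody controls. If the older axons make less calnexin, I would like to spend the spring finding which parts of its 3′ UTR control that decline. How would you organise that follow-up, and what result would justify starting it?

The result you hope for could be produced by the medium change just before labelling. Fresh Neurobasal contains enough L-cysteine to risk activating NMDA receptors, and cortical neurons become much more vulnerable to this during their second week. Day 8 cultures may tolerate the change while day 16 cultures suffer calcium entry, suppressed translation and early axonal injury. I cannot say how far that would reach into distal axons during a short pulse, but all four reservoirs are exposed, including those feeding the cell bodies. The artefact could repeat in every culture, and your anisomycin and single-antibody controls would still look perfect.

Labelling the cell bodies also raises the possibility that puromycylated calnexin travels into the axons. Does the fastest route fit inside the pulse? Diffusion of the protein is too slow, but fast transport can run at a few micrometres per second, and at 2 µm/s the grooves take about six minutes. Cell bodies far outproduce axons, so modest export could contribute appreciably. Fewer puncta at day 16 might then mean less somatic synthesis or transport, and anisomycin could not tell you which.

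The chambers let you remove that ambiguity. Give puromycin in conditioned medium to the axonal compartment alone, held at the lower volume, and fix immediately. Image the cell bodies to verify that they have no signal. Reverse the arrangement in sister chambers at each age, where any axonal puncta above background will measure crossover.

Commit to the UTR work only if isolated axonal labelling is clearly above background and drops reproducibly with age while somata stay dark. Test the full 3′ UTR against a neutral reporter first, which also guards against a general slowdown, then narrow any specific effect with three or four deletions.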